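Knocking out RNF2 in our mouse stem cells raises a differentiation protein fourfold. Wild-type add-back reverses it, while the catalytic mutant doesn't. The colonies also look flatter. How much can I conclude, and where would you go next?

You can conclude that RNF2's catalytic activity is needed to keep this protein low, provided the mutant is expressed as well as the wild-type add-back. You can't yet call it a substrate. My best bet is transcriptional derepression, since RNF2 (RING1B) is the main PRC1 ligase for H2AK119 monoubiquitination, which silences developmental genes. The flatter colonies suggest that some of the rise could also be secondary to differentiation.

I'd start with RT-qPCR in parental, knockout and both add-back lines, using three independent cultures and including intronic primers to estimate transcription. Blot for RNF2 and H2AK119ub alongside. Check which mutant you have, because I53A retains some activity, whereas I53A/D56K is effectively dead. RING1A can also compensate, so expect some of the mark to remain.

At the same time, co-stain your protein with OCT4 or NANOG. A rise throughout the marker-positive population favours derepression, while a bright subset that has lost those markers points to differentiation. Match density and passage, and see whether wild-type add-back restores domed colonies. If these are ES cells in serum/LIF, try 2i/LIF to suppress differentiation, remembering that it also alters Polycomb occupancy.

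If the RNA is up, look for RNF2 and H2AK119ub at the promoter in public mouse ES cell data, then confirm by CUT&RUN or ChIP-qPCR with a spike-in, since the mark falls globally. The strongest follow-up is acute RNF2 depletion with a degron, ideally in a RING1A-null background. Nascent RNA rising within hours, before the colonies flatten, argues for direct repression.

If the RNA is unchanged, run a cycloheximide chase over about eight hours, normalising each line to its own starting level. A longer half-life in the knockout would justify testing binding and ubiquitination by denaturing pulldown, while an unchanged one would send me towards translation.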